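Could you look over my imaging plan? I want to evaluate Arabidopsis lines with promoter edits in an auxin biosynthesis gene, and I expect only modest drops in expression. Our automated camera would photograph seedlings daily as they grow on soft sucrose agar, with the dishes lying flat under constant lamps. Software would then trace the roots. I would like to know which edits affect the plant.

Change the growth conditions before booking the camera. Grown flat in constant light, even the auxin-deficient mutant *wei8-1* has nearly normal root length. Grown upright on firmer agar and moved from darkness to light, it shows badly impaired gravitropism and degenerating meristems, while wild type remains healthy. The same treatment may expose your edits.

Pour plates with 4.33 g/L Murashige and Skoog salts and 10 g/L each of sucrose and agar, at pH 6.0. After three days of stratification at 4 °C, surface-sow 20–30 seeds per row, including wild type and *wei8-1*. Give two hours of light, then three dark days at 22 °C and four continuously lit days, keeping the plates vertical throughout. Suspend photography during the dark period.

Have the software divide each root's downward displacement by its length, and count degenerated meristems separately with propidium iodide. Accept negatives only when the controls separate, remembering that edits weaker than *wei8-1* can escape detection.

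Fit an upright plate rack, and confirm affected lines by auxin measurement or rescue.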